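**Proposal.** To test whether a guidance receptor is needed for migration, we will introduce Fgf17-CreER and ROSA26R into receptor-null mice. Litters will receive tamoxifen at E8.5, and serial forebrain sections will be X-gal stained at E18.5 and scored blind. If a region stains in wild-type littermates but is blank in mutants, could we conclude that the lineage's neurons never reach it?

**Review.** This equates losing a marker with losing the cells. Markers also vanish when founders escape labeling or descendants cease expressing them, and a mutation might affect either. If mutant progenitors turn on CreER late, or their neurons express lacZ poorly, you could report a migration defect in cells that arrived normally.

A ROSA26R blank cannot by itself show that the neurons are absent. The reporter generally performs well with suitable drivers, so first compare progenitor recombination between genotypes, using pulses on successive days.

It also appears to miss some neurons in this lineage by E18.5, for unknown reasons. Since labs' findings conflict, check directly by adding separate Tau-lox-STOP-lox-mGFP-IRES-nLacZ crosses, which report neurons but not progenitors. Match age, dosing and section levels in both genotypes. Tau label in the mutant region would indicate arrival. If both reporters are blank there, go on to distinguish failed migration from reduced production or death.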